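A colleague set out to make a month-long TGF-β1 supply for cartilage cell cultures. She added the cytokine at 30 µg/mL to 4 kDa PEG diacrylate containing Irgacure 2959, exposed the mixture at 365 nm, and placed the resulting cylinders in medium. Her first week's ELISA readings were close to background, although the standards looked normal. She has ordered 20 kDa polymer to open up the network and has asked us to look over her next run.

Mixing protein into the precursor and tuning mesh size is routine, but it assumes that the protein survives polymerisation. At this dilution, initiator radicals probably damage or tether most of the TGF-β1. A looser network cannot undo that, and a concentrated test protein would give false reassurance.

Her next run should keep the cytokine out of the cure. She should polymerise blank cylinders from 10% 4 kDa PEG diacrylate and 5% 3-sulfopropyl acrylate potassium salt, an anionic comonomer that retains positively charged proteins. After washing for five days, sterilising and rinsing three times, she should immerse each in five cast volumes of roughly 2 µg/mL TGF-β1 for a day at 37 °C. Depletion of that solution, corrected against a gel-free control, gives the loaded mass against which to judge release.

Prolonged delivery this way has been shown only for IL-4 in vitro, so she must check both duration and cell response. The loss mechanism is also unproven, but assaying TGF-β1 illuminated with and without initiator will show whether curing conditions erase its signal.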